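**Does a manipulation change only what it was chosen to change?**

Shuffling a simulated neural network's connection strengths is meant to erase learned wiring. It can also leave heavily driven neurons short of inhibition, probably destabilising firing, so wiring gets too much credit for performance. Two properties rest on the same components, and disturbing one disturbs both.

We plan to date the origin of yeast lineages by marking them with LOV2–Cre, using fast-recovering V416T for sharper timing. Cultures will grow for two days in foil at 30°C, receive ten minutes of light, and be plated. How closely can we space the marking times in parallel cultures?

That schedule assumes a similarly selective change.

| Network | Recombinase |
|---|---|
| Shuffled strengths | V416T |
| Wiring, the target | Recovery speed |
| Stable firing, also at risk | Inactivity in darkness |
| Loss blamed on wiring | Marks dated to the flash |

Excision is permanent, so two days of leak would make old lineages look young.

In LOV2 fusions, start by expecting recovery mutations to raise dark activity, possibly because they loosen the cage. V416T can leak badly, though labs' results are mixed. Before scheduling, compare it, T418S and the parent, lit and unlit, after the full two days. Discard leaky or unresponsive variants. Then estimate deactivation against the parent using 10- and 60-second pulse periods at 10–50% illumination. Base the spacing on that, since a fourteenfold acceleration in isolated LOV2 can become twofold or less in the fusion.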